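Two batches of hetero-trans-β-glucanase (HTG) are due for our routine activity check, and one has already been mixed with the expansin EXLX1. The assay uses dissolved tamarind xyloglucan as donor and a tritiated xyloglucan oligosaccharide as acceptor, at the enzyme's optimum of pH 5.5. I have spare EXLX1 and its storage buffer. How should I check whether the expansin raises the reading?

The natural first move is a comparison with and without EXLX1 at pH 5.5, and here that is right. Several pH values are needed when asking whether expansin opens up insoluble cellulose, because that benefit can vanish at the enzyme's optimum. Your donor is dissolved, so there is no cellulose to open up. Split the expansin-free batch, add EXLX1 at the other batch's concentration or matched buffer, and measure linear rates in triplicate. Subtract inactivated-enzyme blanks. If the rates agree, as expected, assay both batches normally.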